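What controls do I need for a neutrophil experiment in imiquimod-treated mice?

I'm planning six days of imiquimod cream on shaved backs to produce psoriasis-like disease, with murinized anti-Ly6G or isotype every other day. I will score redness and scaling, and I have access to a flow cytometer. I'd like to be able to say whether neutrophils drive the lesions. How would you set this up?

Most people would stain for neutrophils, see none, and trust the scores. That can miss a change in another population. When skin is inflamed with the phorbol ester TPA, murinized anti-Ly6G essentially abolishes neutrophils and also raises blood monocyte counts. Imiquimod is a different stimulus, so test for the same thing in your mice.

1. Use imiquimod-treated isotype mice as the reference, since inflammation itself moves leukocyte counts.

2. Collect a measured volume of blood 24 hours after each injection and a fixed area of skin at the endpoint.

3. Identify both populations among live CD45-positive, CD11b-positive cells. Injected antibody blocks Ly6G staining, so recognize neutrophils by features such as intermediate Ly6C and higher side scatter, excluding eosinophils with Siglec-F. High Ly6C marks classical monocytes, and CD115 helps identify monocytes in blood.

4. Add counting beads to the blood and digests. Cells per sample equal cell events divided by bead events, multiplied by beads added. Divide by blood volume or skin area. Percentages mislead because taking away neutrophils increases the monocyte share without adding any monocytes.

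5. If neutrophils are gone and monocyte numbers match controls within reasonably narrow intervals, keep your regimen and interpret the scores.

6. If monocyte numbers are higher in blood or skin, repeat with the original rat 1A8 and its own isotype. In the TPA model, 200 μg intraperitoneally with each of four applications over two weeks gives less complete depletion and no measurable monocyte gain. You will need to adapt that timing to your shorter course.

7. Repeat all the counts. Require stable monocytes and substantial depletion in endpoint skin, as mice can neutralize rat antibody.

8. Compare the regimens, remembering that leftover neutrophils could sustain lesions in the rat 1A8 group.

If the scores tell the same story both times, extra monocytes are unlikely to explain it, and you can report the result. If they don't, or step 7 fails, postpone the conclusion and try genetic neutropenia with the same measurements.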